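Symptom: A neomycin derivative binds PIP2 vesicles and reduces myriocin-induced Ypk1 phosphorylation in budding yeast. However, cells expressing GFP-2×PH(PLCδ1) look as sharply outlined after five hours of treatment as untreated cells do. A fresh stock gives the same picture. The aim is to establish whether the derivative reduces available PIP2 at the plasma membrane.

Likely cause: The reporter may outcompete the derivative at normal PIP2 levels, although this explanation is inferred from neomycin alone.

Remedy: Before blaming uptake, lower PIP2 partway. In strains lacking kanMX, induce myristoylated PI3K p110α with 2% galactose for five hours, with and without compound. Adjust induction until the enzyme alone leaves intermediate labeling. Sequestration should reduce the percentage of outlined cells more than it does in kinase-dead controls. Check also for selective growth inhibition with the weaker, soluble p110α, and measure total PIP2 to exclude depletion.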